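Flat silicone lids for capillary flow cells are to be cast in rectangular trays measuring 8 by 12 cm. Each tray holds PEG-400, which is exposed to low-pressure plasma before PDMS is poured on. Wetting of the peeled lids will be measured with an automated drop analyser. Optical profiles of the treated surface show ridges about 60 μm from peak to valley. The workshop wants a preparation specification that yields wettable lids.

A lid wets only if the skin survives to become its face, so simply covering the tray is insufficient. A skin with peak-to-valley height H dips about H/2 below its mean level. For its troughs to rest on the floor and bear the PDMS, liquid depth d must satisfy d ≤ H/2, here 30 μm. This suggests 20–30 μm. Beyond roughly 50 μm, expect failed transfer and silicone's usual angle near 115°.

Volume equals both mass divided by density and area times depth. Hence d = 10,000 × m/(ρA) in micrometres, with m in grams. With ρ = 1.123 g/cm³ and A = 96 cm², the tray should retain 0.22–0.32 g.

So little liquid is hard to spread directly. Therefore, activate the tray with Ar/O2, weigh it and flood it with about 10 g. Drain it under vacuum, inverted at 35°, starting with an hour. Reweigh and adjust the time before forming the skin.

Floor support is inferred, and trays are untested, so try several depths and confirm closed, matte skins and low angles.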